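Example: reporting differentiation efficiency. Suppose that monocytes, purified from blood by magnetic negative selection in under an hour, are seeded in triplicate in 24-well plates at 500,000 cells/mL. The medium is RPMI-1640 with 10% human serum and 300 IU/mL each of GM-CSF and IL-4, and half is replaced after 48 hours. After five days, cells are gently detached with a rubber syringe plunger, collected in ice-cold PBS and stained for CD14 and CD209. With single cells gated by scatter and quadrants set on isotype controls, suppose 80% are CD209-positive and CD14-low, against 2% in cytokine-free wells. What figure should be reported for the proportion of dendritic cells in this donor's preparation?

Let's look at what the 80% is a fraction of. Scatter gating and isotype quadrants work best on fresh blood cells, which are mostly alive, already suspended and not very sticky. We have cultured cells for five days and detached them mechanically, so we should check that they still fit.

Could many of the scored cells be dead? We have no viability dye, and scraping can tear firmly attached cells. However, these monocytes were isolated quickly and given serum, GM-CSF and fresh medium, all of which favour survival. Immature dendritic cells grown with IL-4 are floating or loosely attached, so gentle detachment asks little of them. Dead cells also tend to lose forward scatter, and their nonspecific antibody binding would raise the isotype and CD14 signals too, instead of producing a clean CD209-positive, CD14-low population. The cytokine-free wells, whose more adherent cells face the same plunger, give only 2%.

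We can also size the effect. If, as a rough illustration, a tenth of the gated cells were dead and every one scored positive, the live fraction would be 70 out of 90, or 78%. To bring it down to 60%, half of all gated cells would have to be dead and positive, which is implausible under these conditions.

Do the markers suit this material? Some macrophages express CD209, but gaining it while losing CD14 under GM-CSF and IL-4 is the accepted phenotype of monocyte-derived dendritic cells, and it holds in human serum.

We should report about 80% CD209-positive, CD14-low monocyte-derived dendritic cells among gated single cells on day five, alongside 2% without cytokines. We need not subtract that control, since it is a separate biological condition. The figure describes the harvested preparation, and a yield per monocyte seeded would also require cell counts.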